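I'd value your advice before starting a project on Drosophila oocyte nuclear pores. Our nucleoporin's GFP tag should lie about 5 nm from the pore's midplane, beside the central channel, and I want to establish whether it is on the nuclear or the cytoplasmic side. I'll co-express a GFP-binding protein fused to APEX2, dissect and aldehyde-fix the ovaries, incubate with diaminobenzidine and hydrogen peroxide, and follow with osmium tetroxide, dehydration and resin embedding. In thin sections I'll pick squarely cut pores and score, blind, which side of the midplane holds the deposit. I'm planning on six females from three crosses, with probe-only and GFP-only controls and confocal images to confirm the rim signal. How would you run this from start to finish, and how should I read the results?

The deciding comparison is between the 5 nm offset and the size of the label. GFP, its binder, the linker and APEX2 can place the active site roughly 5–10 nm from the tagged position, already enough to cross the midplane. Oxidized diaminobenzidine then spreads before precipitating, typically over roughly ten to a few tens of nanometres. Membranes can confine this product, which is why APEX2 often reveals membrane topology well, but the central channel has no membrane across it. Deposit formed there can reach both faces.

Averaging could in principle recover a small shift in a broad distribution, but only if spreading and capture were symmetric. The two faces have different structures on which polymer can collect, and a bias of just a few nanometres would rival the signal. Locating the midplane in a section about as thick as the pore is wide adds further uncertainty. Blind scoring and the planned controls establish specificity without calibrating that bias.

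The likely result is therefore a deposit filling or straddling the pore, with any apparent preference unreliable as evidence of the tag's side. Symmetric staining would not show that the protein occupies both sides, although many scaffold and channel nucleoporins do.

The project should start with the confocal check and a small EM pilot, using cold, brief reactions and the two controls. Nucleoporins known to lie on the cytoplasmic filaments and nuclear basket should be included. If even these are poorly separated, side scoring can stop, while success with them would still not validate a 5 nm assignment. APEX2 results should be reported as localization to the pore. For sidedness, the better route is a directly labelled anti-GFP nanobody with MINFLUX or comparable localization microscopy, averaged over many pores against an oriented reference nucleoporin, or cryo-electron tomography with subtomogram averaging. Either needs calibration showing systematic error well below 5 nm before committing the six females.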